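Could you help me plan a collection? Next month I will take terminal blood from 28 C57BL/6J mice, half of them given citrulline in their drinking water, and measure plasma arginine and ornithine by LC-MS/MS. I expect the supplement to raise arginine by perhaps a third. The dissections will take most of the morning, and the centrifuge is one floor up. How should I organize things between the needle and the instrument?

Bring a centrifuge to the dissection bench and finish each sample before starting the next mouse. Draw into EDTA, spin immediately, quick-freeze the plasma and store it at −80°C. You can then assay everything together later.

Collecting a rack of tubes on ice for one trip upstairs could ruin this comparison. After about two hours on ice, some mouse blood samples give plasma with arginine under 20 µM and ornithine over 150 µM, whereas promptly processed plasma from fasted mice averages roughly 70–115 and 60–85 µM. The wait is the likely cause, probably through arginase turning arginine into ornithine. A change that large would swamp your supplement effect. Expect the full procedure to avoid those extremes, although smaller losses are possible.

If you can't spin at the bench, first split draws from several mice in each group. Spin one half immediately and the other after your longest wait on ice, note hemolysis, quick-freeze each plasma after its spin and assay them together. Batch the spins only if every pair differs by much less than the one-third rise you expect.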